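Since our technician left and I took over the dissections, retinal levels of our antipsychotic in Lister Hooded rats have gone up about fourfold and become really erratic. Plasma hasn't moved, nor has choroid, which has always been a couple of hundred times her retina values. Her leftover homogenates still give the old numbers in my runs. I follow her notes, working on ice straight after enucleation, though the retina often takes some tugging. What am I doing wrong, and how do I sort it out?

You are most likely pulling pigmented RPE and choroid off with the retina, which brief fixation helps prevent. Many antipsychotics bind melanin, and at a 200-fold ratio, just 1.5% contamination by weight quadruples your result without noticeably changing choroid. Her homogenates clear your assay, and the tugging is the clue: very fresh retina sticks tightly to the RPE. Her eyes may simply have waited longer, so ask her if you can.

1. Spin down some of your homogenates and hers. Darker pellets in your high samples would largely confirm it.
2. Fix spare eyes whole, each in 2 mL of 10% neutral buffered formalin, for 90 minutes at room temperature. Shorter leaves them soft, longer makes them brittle. Blot, then remove the cornea and lens.
3. Cut behind the ora serrata and snip the retina free at the optic nerve head, since both anchor it. Lift it off without tugging.
4. Rinse briefly, inspect against white and trim off brown flecks. Use separate forceps for choroid.
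5. In three or four dosed rats, compare fixed and fresh fellow eyecups, layers unseparated. Loss from pigmented eyes tends to be small, but your drug could leach or react with formaldehyde. This can miss retinal changes, so also compare fixed retinas with her values.

If recovery is poor, try loosening fresh retina for five to ten minutes in room-temperature PBS without calcium or magnesium, assaying the bath for leached drug.

If pigment persists, sample a clean punch from a consistent region. Flag your retinal results so far as probably contaminated, though the plasma and choroid data remain usable.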